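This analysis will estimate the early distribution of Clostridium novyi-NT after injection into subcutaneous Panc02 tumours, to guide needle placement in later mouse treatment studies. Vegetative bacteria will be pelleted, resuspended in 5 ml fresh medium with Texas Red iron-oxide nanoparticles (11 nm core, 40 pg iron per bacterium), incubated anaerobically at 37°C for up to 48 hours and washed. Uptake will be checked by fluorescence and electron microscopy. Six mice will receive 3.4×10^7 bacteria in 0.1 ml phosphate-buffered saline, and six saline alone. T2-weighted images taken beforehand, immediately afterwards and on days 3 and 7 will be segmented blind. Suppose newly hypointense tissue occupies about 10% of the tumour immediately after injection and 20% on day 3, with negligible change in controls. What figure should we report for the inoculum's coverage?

The immediate scan is the one that describes where the injection went. At that point the washed bacteria should still carry their label, and the baseline images and saline controls account for pre-existing dark regions and needle injury. Iron darkens tissue somewhat beyond its physical location, so the segmented volume will tend to overstate the deposit. For guiding needle placement, that bias leaves the practical message intact, since one injection reaches only a small part of the tumour. We will keep the sequence, echo time and threshold fixed across animals.

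By day 3, darkening no longer maps the inoculum alone. Bacteria may have divided or moved, macrophages may have taken up released iron, and bacterial tumour destruction can cause haemorrhage that saline controls would not reproduce. The 20% value will therefore be recorded separately as later hypointense volume.

We will report initial MRI-apparent coverage of about 10% of tumour volume, with its range across the six mice, and treat it as an upper estimate of the tissue the inoculum occupies.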